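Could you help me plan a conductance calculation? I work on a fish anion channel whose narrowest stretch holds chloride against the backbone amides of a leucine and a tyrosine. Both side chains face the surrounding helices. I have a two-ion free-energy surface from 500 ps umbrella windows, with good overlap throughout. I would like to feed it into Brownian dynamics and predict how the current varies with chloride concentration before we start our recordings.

Recompute the surface with each slow rotamer restrained before predicting any currents. Outward-facing side chains can still reposition their amides, and rare flips in short windows can erase a binding state despite good overlap. That would distort both conductance and saturation.

1. Plot every site-lining residue's torsions by window, including that leucine and tyrosine. Flag rare or occupancy-dependent flips. If all flip many times per window, keep your surface.
2. For each flagged rotamer, rerun all windows with one dihedral restraint that just prevents flips, then run WHAM separately.
3. Umbrella-sample the torsion with zero, one and two ions. Runs started from different rotamers must agree, and each occupancy should favor the rotamer stabilizing it.
4. Remove the restraint's within-basin bias from each map Wₛ and form W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}, using rotamer populations pₛ at reference ion positions z₀.

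This averaging is untested for your channel and describes equilibrium. If flips are slower than permeation, simulate each surface separately and report the currents as conditional.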